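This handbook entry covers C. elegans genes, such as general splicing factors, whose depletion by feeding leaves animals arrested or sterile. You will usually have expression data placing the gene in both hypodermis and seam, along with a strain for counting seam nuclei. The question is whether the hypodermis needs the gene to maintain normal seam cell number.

1. Work in an ordinary background. Systemic RNAi might seem to guarantee silencing next door, but a hypodermal hairpin can act strongly while the seam reporter stays bright.
2. Select dpy-7syn1. The native promoter risks direct seam knockdown through its weak activity during seam divisions.
3. Place an outron, a sense exon fragment, an intron spacer, the antisense fragment and the p10 3′UTR after the promoter, so that the transcript folds into double-stranded RNA.
4. Try a GFP hairpin against reporters in both tissues first. Evidence for sparing is slim, and other labs report varying degrees of spread.
5. Identify carriers with a red co-marker and image them at exposures chosen for each tissue on non-carriers, so that brightness is comparable.
6. Grade every animal as absent, reduced or unchanged, because perhaps only half will lose the target signal completely.
7. If the seam dims, retest in sid-1. Signal that returns implicates transport, whereas signal that stays low suggests leakage.
8. Target your gene and compare seam counts between carriers and siblings. Confirm normal growth, since general sickness would confound a local phenotype.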